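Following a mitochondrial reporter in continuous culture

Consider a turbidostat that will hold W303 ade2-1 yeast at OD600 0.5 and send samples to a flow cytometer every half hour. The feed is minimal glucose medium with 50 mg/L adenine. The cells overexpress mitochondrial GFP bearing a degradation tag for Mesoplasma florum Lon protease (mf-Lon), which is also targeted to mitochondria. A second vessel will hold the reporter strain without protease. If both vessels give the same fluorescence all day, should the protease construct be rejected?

Matching traces would not justify rejection. In batch cultures of W303 ade2-1, a strain that cannot make adenine, mf-Lon visibly depletes this reporter only after adenine runs low. A turbidostat continually replenishes adenine, so if its cells behave like those in a flask, a sound construct will look inactive however long the run lasts. Test the construct by taking cells off the feed.

1. Prepare three strains: tagged GFP with protease, tagged GFP without protease, and untagged GFP with protease.
2. Grow each in a flask at 30°C with 50 mg/L adenine to OD600 1.2–1.5. This preserves the starting signal, which you should record.
3. Pellet and wash the cells to remove the old medium.
4. Resuspend at about OD600 3 in minimal medium with 1% glucose and 0–2 mg/L adenine, keeping the other supplements the strain requires.
5. Shake for at least 2–3 hours, by which time the tagged signal is lower in cells with working protease.
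6. Sample all three strains together at identical cytometer settings. Untagged GFP brightens during this treatment, so the starting reading alone is an inadequate reference.
7. Subtract background, then divide the tagged signal with protease by the tagged signal without it. A falling ratio indicates depletion.

For a simple endpoint, grow flasks for 16–18 hours at 30°C and 180 rpm without dilution. Use 0.67% yeast nitrogen base without amino acids, 2% glucose, 19 mg/L adenine, 380 mg/L leucine, 76 mg/L of each other standard amino acid, 7.6 mg/L para-aminobenzoic acid, and uracil if required. Most cells lose most of their GFP signal. They are also starved of adenine and accumulate a pigment that fluoresces in the mCherry channel, so avoid normalizing to that channel.

Judge the construct by one of these flask tests before committing time to the turbidostat.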